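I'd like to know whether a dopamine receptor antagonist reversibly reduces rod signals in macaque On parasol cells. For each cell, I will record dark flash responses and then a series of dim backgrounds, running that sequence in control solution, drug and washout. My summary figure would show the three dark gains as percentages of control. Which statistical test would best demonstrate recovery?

No test can isolate recovery in that design, because only the control measurement precedes the backgrounds. Dark gain is held slightly below maximum by a nonlinearity that prior light appears to weaken, even with minimal bleaching. That could mimic washout.

Record dark responses once, at the outset. Then follow gain with identical weak flashes on 0.05 R*/rod/s, where responses are linear, revisiting it throughout all three solutions. Estimate paired differences with confidence intervals there, alongside vehicle controls. To study the drug in darkness itself, use separate pieces that have never seen a background.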